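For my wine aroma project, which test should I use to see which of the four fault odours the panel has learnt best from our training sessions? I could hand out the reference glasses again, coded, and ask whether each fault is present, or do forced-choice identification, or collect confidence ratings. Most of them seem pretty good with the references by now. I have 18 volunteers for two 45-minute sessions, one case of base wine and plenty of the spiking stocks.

Use forced-choice identification with weaker spikes. At reference strength nearly everyone will get everything right, hiding any differences. Yes/no answers also depend on willingness to call a fault, and confidence ratings are best as an extra.

1. In session one, present each fault at a half, a quarter and an eighth of reference strength, plus four blanks. Sixteen glasses fit comfortably, with a minute between them and a break.

2. Have people sniff only, choose among the four faults and "no fault", and rate confidence from one to three. Use three-digit codes, individual random orders and no feedback.

3. Prepare six sets of covered 30 mL glasses, each shared by three people, allowing a few minutes between sniffers. That takes about 3 litres per session from your 9. Blend the bottles for each session and spike on the day.

4. In session two, repeat with each fault's levels centred on about 60% correct.

5. Compare accuracy across dilutions, allowing for repeated measures on each person, and tabulate confusions and false alarms. Eighteen people will reveal only fairly large differences.

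A fault may win simply because its reference is further above threshold. To check, add a triangle test per fault at its middle level in session two. If people can pick the odd glass but cannot name the fault, the weakness lies in learning.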